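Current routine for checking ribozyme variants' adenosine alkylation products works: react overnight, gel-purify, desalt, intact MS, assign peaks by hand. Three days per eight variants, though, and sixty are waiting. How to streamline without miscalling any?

I'd drop gel purification from the screen, run desalted reactions directly by LC-MS, and automate the assignments. Sixty variants should then take about a week, including repeats.

Assuming the substrate is a separate short oligo:

- Run all sixty overnight in one plate, using 10 µL reactions with about 50 pmol substrate and a slight excess of ribozyme. Include no-cofactor and inactive-ribozyme controls, plus a known positive in several wells.
- Quench with EDTA in excess over magnesium, then desalt in a plate or on an online trap. Keep samples cold and near pH 6 to 7, since some alkyladenosines rearrange or ring-open in base.
- Inject 10 to 20 pmol on an ion-pair C18 column at about 60 °C to separate substrate from ribozyme. At 15 minutes each, the set takes about a day with blanks.
- Batch-deconvolute in the vendor software or UniDec, matching against starting material, single and double alkylation and salt adducts. Count hydrated (product +18.01 Da) and deformylated (product −9.98 Da) forms as product too, since N3 adducts can ring-open and then lose a formyl group.

First, run eight variants you've already characterised, including weak and inactive ones, and check that the calls agree. The masses may differ, as an N3-propargyl product reads +38 Da crude but +28 Da after a denaturing gel. Use the negatives to set your detection threshold, then inspect anything near it, with poor total signal, or with an unexplained peak above about 10%. Poor signal should always mean a repeat. Watch potassium (+37.96 Da) especially, as it can pass for propargyl (+38.02 Da) and overlap the isotope envelope of allyl (+40.03 Da). Salt adducts coelute with their parent, whereas real products usually shift.

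Intact mass can't identify which adenosine or which atom reacted, even after a gel. For variants you take forward, repeat the reaction, locate the site by MS/MS, and compare a nucleoside digest with standards.

If the ribozymes modify themselves, release a short target fragment with RNase T1 or a DNAzyme before LC-MS. If you only have direct infusion, use a biotinylated substrate and wash away the ribozyme on streptavidin beads. Either way, freeze half of every reaction so doubtful calls can go through your existing routine.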